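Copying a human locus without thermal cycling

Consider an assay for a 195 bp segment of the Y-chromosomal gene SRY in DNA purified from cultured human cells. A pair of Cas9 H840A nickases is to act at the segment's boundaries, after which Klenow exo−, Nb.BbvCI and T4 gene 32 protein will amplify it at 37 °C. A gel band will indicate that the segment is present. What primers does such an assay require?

Each primer has three parts. A 5′ tail supplies the nicking site, a middle segment binds the non-target flap released by Cas9, and a 3′ overhang extends into the duplex between the two Cas9 sites. The last part governs the outcome. Overhangs predicted to melt above 50 °C sustain exponential amplification, whereas weaker ones do not. One likely explanation is that the opposite Cas9 blocks the polymerase, so first-round strands end before the second primer's flap-binding segment has anything to pair with.

An overall melting temperature conceals this weakness because it counts the flap segment and overhang together. Imagine two candidates that both score above 65 °C overall, one with an overhang scoring 30 °C and the other with an overhang scoring 54 °C. Only the second is suitable, and using the first could make SRY appear absent.

To design the pair, locate the inner end of each flap and take the next 15–25 bases as a first estimate. Calculate the melting temperature of those bases only, then extend inward until the value exceeds 50 °C on both sides.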